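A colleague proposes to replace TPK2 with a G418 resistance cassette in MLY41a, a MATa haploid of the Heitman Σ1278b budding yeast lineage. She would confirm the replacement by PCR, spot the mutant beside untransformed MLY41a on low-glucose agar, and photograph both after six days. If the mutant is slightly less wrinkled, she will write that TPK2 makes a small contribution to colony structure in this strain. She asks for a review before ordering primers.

The plan is sound, and its conclusion would follow from the comparison.

A reviewer has reason to look at the parent's name in this kind of work. In Heitman-lineage Σ1278b haploids, deleting TPK2 removes little or no wrinkling by itself, but removes considerably more when the kinase gene RIM15 is also defective. The lineage's standard MATα parent, MLY40α, has a premature stop in RIM15. A knockout built there is effectively a double mutant, and setting it beside its own parent gives TPK2 too much credit.

Her parent, however, is MLY41a, whose RIM15 is intact. The mutant will come directly from it by transformation, with no cross that could bring in the stop. Both strains will also be MATa haploids, so neither ploidy nor mating type can account for a difference between them. Sequencing RIM15 or building further controls would add nothing to this decision.

She should order the primers, run the comparison as proposed, and report what she sees as the effect of deleting TPK2 in MLY41a.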